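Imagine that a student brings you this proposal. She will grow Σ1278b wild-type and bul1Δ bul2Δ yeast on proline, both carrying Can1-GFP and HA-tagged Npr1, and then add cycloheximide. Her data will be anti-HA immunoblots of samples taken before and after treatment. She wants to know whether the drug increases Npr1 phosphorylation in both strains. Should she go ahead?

Some of you will want to change her nitrogen source, so let us recall when that matters. If you are asking which adaptors take Can1 off the surface after cycloheximide, you use ammonium without Can1 substrates. Bul1/2 are required there, whereas on proline the rather thin evidence says that they are not, and you could miss their role.

But look at what her antibody detects. She is measuring Npr1, and she makes no claim about Can1 trafficking. Proline suits that question well. TORC1 activity starts low, Npr1 starts with relatively little phosphorylation, and an increase appears as a band that travels more slowly.

She needs just the ordinary controls. For each strain, she should run an untreated sample, one given 50 µg/mL cycloheximide, and one given 200 ng/mL rapamycin 15 minutes after the cycloheximide. A slower band that rapamycin suppresses indicates TORC1 stimulation, and neighboring lanes let her compare the strains.

So we approve the proposal, and she grows her cells on proline as planned.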